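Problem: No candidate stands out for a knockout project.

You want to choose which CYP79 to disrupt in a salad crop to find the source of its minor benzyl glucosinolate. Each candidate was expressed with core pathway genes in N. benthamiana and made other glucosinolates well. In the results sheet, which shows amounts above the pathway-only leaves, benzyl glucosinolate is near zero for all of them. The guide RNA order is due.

Possible cause: The calculation may have removed the activity you want. A productive CYP79 can suppress the host's benzyl background, so a candidate that merely matches the pathway-only leaves could be making the entire amount.

Remedy: Keep these genes on the list and recover the unsubtracted measurements. Rerun the candidates with pathway-only leaves and a similarly active CYP79 that does not accept phenylalanine, keeping partner genes and strain doses the same. Display both controls and the detection limits next to the candidates.

If the unrelated enzyme abolishes benzyl glucosinolate, prioritize candidates in which it persists. Check those for oxime production in microsomes supplied only with phenylalanine before ordering guides. Avoid treating the unrelated enzyme as a new blank, since suppression is known from very little evidence and may differ between enzymes.

Before dropping a gene, try it with both the aromatic and aliphatic core pathways, which can give different profiles. Acceptance in N. benthamiana only nominates a target, and the knockout must establish its role in the crop.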